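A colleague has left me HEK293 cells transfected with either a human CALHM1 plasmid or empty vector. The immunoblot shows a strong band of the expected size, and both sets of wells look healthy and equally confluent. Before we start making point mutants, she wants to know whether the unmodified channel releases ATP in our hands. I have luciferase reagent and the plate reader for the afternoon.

The usual test is to remove extracellular calcium briefly. Could that miss a well-expressed channel here? It would with CALHM6, which probably remains intracellular until it is recruited to the surface. That protein calls for about three hours of collection from stimulated macrophages in normal medium, with ATP breakdown inhibited. But this plasmid encodes CALHM1, which reaches the plasma membrane and opens when external calcium falls. The standard assay is the right one.

I will rinse the cells gently, since rough pipetting can itself release ATP. Half the wells from each transfection will receive buffer with normal calcium and magnesium, and half will receive buffer lacking both and containing 5 mM EDTA. After 20 minutes I will take the supernatants. Luciferase needs magnesium, so I will restore it in excess of the chelator and treat my standards identically.

Subtracting the increase in vector wells from the increase in CALHM1 wells gives the channel's contribution. If that is clearly positive and LDH shows no extra lysis, we can start on the mutants.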